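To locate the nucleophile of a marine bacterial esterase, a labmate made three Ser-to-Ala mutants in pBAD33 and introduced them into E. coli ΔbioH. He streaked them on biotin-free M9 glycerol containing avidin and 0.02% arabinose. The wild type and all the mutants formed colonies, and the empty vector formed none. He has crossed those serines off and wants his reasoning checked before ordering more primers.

Inducing everything and looking for a failure is the customary screen, but it can miss the nucleophile. Biotin demand is so small that an overproduced catalytic serine mutant may still meet it. None of these serines is excluded yet.

He should restreak on the same glycerol medium without arabinose and score there, provided the wild type thrives and the vector fails. If the wild type requires induction, he should use the minimum. A mutant that grows only when induced becomes his leading nucleophile candidate, to be confirmed with dilutions of purified protein.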